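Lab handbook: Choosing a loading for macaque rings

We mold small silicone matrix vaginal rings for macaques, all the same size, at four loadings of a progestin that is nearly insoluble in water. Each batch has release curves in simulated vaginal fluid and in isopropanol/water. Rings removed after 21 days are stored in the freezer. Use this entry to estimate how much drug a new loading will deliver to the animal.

1. Overlay the aqueous curves. Overlap warns that the animal's scant vaginal fluid may saturate despite continuous absorption. Extra loading would then add almost nothing, although alcohol/water results and square-root scaling both promise more.
2. Extract worn rings at every loading and subtract the residue from the initial content. Similar losses, far below sink release and with most drug remaining, indicate a ceiling. This check matters most, because a flask can saturate when an animal does not.
3. Fit each sink curve as P(t) = P0 + A(1 − exp(−αt)) + B(1 − exp(−βt)). This separates the burst, fast pool and slow pool, which sum to the loading.
4. Holding the amounts fixed, divide both rates by (1 + γ), and solve for the γ matching mean loss at day 21. Do this separately for each loading, since a shared factor cannot produce a plateau.
5. Interpolate γ within the tested range only, and check it by predicting a withheld loading. The supporting evidence is narrow and saturation is inferred, so establish the ceiling in your own animals.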